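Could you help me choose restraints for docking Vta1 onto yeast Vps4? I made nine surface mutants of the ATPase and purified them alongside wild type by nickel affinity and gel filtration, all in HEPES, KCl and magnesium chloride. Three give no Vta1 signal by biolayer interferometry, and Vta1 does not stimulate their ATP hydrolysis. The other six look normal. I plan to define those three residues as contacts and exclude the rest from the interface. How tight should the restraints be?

Most people would dock straight away, since two assays agree. However, both assays used the same preparations, made without nucleotide. An AAA-ATPase mutant can lose binding and stimulation when purified that way, yet show both when purified with ADP. A normal-looking mutant can also conceal a defect, so all nine assignments are provisional. A few minutes with ATP before the assay cannot be relied on to erase that history.

Settle the assignments first:

1. Grow wild type and all nine mutants again, and halve each harvest before lysis. Purify one half as before and the other with 1 mM ADP in every buffer, including gel filtration. Change nothing else, including magnesium.
2. Record both yields. Improvement with ADP is a warning, although good yield does not clear a mutant.
3. Determine concentrations by Bradford, since ADP absorbs ultraviolet light.
4. Divide the buffer ADP concentration by the assay dilution factor to find the carryover. A twentyfold dilution leaves 50 µM. Bring all assays to the same final ADP so that direct inhibition cannot explain a difference.
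5. Measure specific activity alone and with saturating Vta1. Report both rates and their ratio, because a raised basal rate can itself shrink fold stimulation.
6. Repeat the interferometry on both preparations, matching ATP between sample and running buffer. Inspect dissociation for mutants that bind but fail to release.
7. Compare each mutant with wild type from the same condition, and repeat with independent preparations.

Consider a residue for a restraint only if its binding defect persists in both conditions. A mutant that binds in either is capable of binding. Check your candidates for function in yeast, and measure folding, assembly and bound nucleotide before blaming a lost contact.

The evidence for this effect comes from one enzyme at one ADP concentration, so begin with a small Vps4 pilot. Keep both sets of results, because ADP can also worsen a preparation and neither condition is known to represent the cell better.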